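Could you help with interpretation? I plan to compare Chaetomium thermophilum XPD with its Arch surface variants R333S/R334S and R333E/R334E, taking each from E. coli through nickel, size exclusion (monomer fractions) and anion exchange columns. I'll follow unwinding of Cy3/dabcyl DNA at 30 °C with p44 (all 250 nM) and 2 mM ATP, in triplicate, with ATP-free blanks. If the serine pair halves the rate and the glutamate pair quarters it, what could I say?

Following the protein out of E. coli, I first wonder what happens to its iron-sulfur cluster, which XPD needs for unwinding. Nickel purification and monomer selection remove contaminants and aggregates, but cluster-free protein could still count towards the 250 nM. To explain your result, though, the variants would need roughly half and a quarter of the wild-type active fraction. That seems unlikely for surface substitutions in a separate domain, especially if they elute as well-behaved monomers. Comparing absorbance near 410 and 280 nm would check it cheaply. The charge changes may shift anion exchange elution, but the accompanying salt should matter little after buffer matching or substantial dilution.

Next I follow the DNA. Separating Cy3 from dabcyl gives fluorescence, but so could nuclease cleavage. Three columns should leave little nuclease, and the ATP-free blanks capture ordinary cleavage and binding-induced fluorescence. Released strands could also reanneal and disappear from the signal, but little free strand exists early on, so initial slopes should preserve twofold and fourfold differences.

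I would therefore say that R333 and R334, individually or together, support efficient unwinding by p44-stimulated XPD without being essential. Losing the arginines costs about twofold, and introducing negative charge costs another twofold, consistent with an electrostatic role for this Arch surface. Contact with DNA is a reasonable hypothesis, but these rates alone don't distinguish DNA binding, ATP turnover, p44 activation or the coupling of hydrolysis to strand separation.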